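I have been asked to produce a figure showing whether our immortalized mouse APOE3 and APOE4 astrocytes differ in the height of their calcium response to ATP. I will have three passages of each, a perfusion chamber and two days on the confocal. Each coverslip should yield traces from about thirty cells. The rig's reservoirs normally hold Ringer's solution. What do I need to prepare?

Above all, I must put 10% fetal bovine serum in every wash, the perfusate and the ATP reservoir. Its lipoproteins keep APOE3 peaks low, leaving APOE4 peaks about 2.5 times as high. In plain Ringer's, APOE3 would catch up in 2-5 minutes while APOE4 stayed the same, and my figure would wrongly show no genotype effect.

I'll make up the serum in DMEM, choosing the conventional phenol-red-free kind at pH 7.4, and flush the tubing with it. After dye loading, I'll wash three times in that medium and leave the cells in it for 25 minutes to de-esterify. Then I'll record a baseline, switch to 100 µM ATP in the same medium and measure the peak rise above rest.

Ringer's can still serve as a deliberate lipid-withdrawal condition. Sister coverslips will get five minutes in it before recording, and some will go back into complete serum for five minutes, which brings APOE3 peaks down again. Those will have their own panel, and the main genotype panel will use only coverslips kept in serum.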